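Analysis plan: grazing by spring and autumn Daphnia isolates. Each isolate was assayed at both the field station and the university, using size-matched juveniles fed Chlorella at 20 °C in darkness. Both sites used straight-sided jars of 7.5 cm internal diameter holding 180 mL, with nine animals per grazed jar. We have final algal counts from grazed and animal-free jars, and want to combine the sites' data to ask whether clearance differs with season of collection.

Combining laboratories needs care when their vessels differ in water depth divided by diameter, because cladocerans swim more slowly and clear less in relatively taller, narrower water. Here both sites used the same diameter and fill, giving a ratio of about 0.54 throughout, so the standard analysis applies.

We will calculate each jar's clearance as V × ln(Cc/Cg)/(Nt), using volume V, final control and grazed densities Cc and Cg, animal number N and duration t. We will then test season, with site as a block and isolate as a random effect.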